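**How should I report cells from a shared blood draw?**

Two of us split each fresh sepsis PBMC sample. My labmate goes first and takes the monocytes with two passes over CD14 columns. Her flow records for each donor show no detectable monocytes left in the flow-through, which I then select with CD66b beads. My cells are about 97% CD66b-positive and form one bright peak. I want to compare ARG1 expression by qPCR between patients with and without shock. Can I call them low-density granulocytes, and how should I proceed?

**Best answer**

Yes, you can. The name becomes doubtful when CD66b beads are applied to whole PBMCs from septic patients. In that setting they can also collect CD14⁺ monocytic cells with weak CD66b staining, which are then included in the purity figure. Your labmate removes those cells before you start, and her records confirm it for every donor. Your purity can therefore be read in the ordinary way, and a standard workflow will do.

1. Keep the interval from blood draw to lysis short and similar across patients, including the time spent on the first columns. Granulocytes activate and deteriorate readily.
2. Count each product, and record its viability and CD66b purity on single cells.
3. Lyse similar numbers of viable cells immediately. Granulocytes yield little RNA, so choose an extraction kit suited to low input and include a DNase treatment.
4. Check RNA quantity and quality, then reverse-transcribe equal amounts. Put patients from both groups in each batch.
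5. Run ARG1 and at least two reference genes that are stable in your samples. Use technical replicates, no-template controls and controls without reverse transcriptase, and confirm that the primers have similar efficiencies close to 100%.
6. Calculate ΔCq for each patient by subtracting the mean reference Cq from the ARG1 Cq. Compare these values between groups, treating the patient as the unit of replication.
7. Subtract the mean ΔCq of the group without shock from that of the shock group to obtain ΔΔCq. Report the fold change as 2^(−ΔΔCq), with a confidence interval.

In your methods, write that low-density granulocytes were isolated by CD66b selection from CD14-depleted PBMCs, and give the range of purities. Calling them suppressor cells would require a T-cell suppression assay, but your expression comparison needs no further purification.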